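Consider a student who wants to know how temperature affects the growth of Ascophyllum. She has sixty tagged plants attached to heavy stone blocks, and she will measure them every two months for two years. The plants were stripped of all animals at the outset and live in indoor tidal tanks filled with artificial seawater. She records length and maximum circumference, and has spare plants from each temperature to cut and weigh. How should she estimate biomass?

Repeated measurement of tagged wrack should make you ask whether the shoots will gather into a clean bundle at every visit. On an open shore, they may not. Mussels can settle among them, adding bulk and binding them so firmly that separation causes breakage. Under those conditions we measure around the base and put up with a weaker calibration.

Now look at her tanks. The plants started free of animals, and artificial seawater brings in no larvae. There is no source of mussels, so the shoots should fall apart as freely on the last day as on the first. Moving the tape to the base would cost her precision and gain her nothing.

She should therefore use the conventional predictor, length L times maximum circumference C squared. She measures and weighs the spare plants, fits ln(B) = a + b ln(L × C²), and checks that one line serves all temperatures. She then converts her tagged plants' measurements to mass B, with the usual correction for back-transforming logarithms, and compares growth among treatments.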